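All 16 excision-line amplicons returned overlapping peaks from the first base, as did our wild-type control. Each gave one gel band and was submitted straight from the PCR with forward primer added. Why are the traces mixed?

The likeliest cause is leftover PCR primers. Without cleanup, the reverse primer also primes sequencing, so you read both strands at once. The mixed wild-type trace points away from the excisions themselves.

Treat the products with ExoSAP or a spin column, then resubmit the control and two lines with one primer before sending the rest. If they're still mixed:

- The forward primer may be contaminated or binding twice, so try the reverse or an internal primer.
- The band may hide two products, so raise the annealing temperature or redesign the pair.

After cleanup, a trace that turns mixed only at the excision site suggests a heterozygous indel, often read against the balancer. Sequence homozygotes where you can.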